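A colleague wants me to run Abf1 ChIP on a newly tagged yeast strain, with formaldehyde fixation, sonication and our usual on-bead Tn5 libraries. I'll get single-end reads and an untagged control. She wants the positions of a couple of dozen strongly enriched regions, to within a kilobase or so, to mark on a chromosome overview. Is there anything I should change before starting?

I would switch to ligation if I had to locate sites from strand-specific 5′ ends. In sonicated yeast ChIP, tagmentation puts many of those ends on the wrong side of the site, and Abf1 appears to be among the factors affected.

But she only needs strong regions to about a kilobase, and a wrong-side read still marks the right locus. She isn't asking for occupancy or a complete site list, where Tn5's biases could matter. I'll tagment as usual, pool the strands, call enrichment against the untagged control and send her the intervals.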